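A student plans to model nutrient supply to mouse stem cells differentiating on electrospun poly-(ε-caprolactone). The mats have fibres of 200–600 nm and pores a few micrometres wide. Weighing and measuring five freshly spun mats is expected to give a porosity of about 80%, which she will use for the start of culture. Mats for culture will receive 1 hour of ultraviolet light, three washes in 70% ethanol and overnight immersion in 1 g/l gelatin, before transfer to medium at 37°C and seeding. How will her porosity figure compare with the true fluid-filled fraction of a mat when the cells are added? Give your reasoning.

The weighed mats are dry and untreated, whereas the cultured mats are sterilised, coated and wet, so the question is whether those steps change the void space or leave it unfilled.

Gelatin could conceivably clog the pores, but 1 g/l is too dilute to gel and occupies under 0.1% of the solution's volume. Adsorption adds somewhat more. Fibres of 400 nm at 20% solids offer roughly 2 m² of surface per cubic centimetre of mat, and a few milligrams per square metre would fill about 1% of that volume or less. Such a film is nanometres thick, against pores of micrometres.

Shrinkage would matter if ethanol or warmth relaxed the stretched fibres. However, polycaprolactone is already far above its glass transition, and its crystallites, which melt near 60°C, hold the fibres in shape. It swells little in these liquids and will not degrade appreciably during this treatment.

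Trapped air could reduce the fluid fraction of a hydrophobic mat, but 70% ethanol wets the pores, aqueous solution then replaces it, and gelatin helps keep them wettable.

Provided the mats stay wet between steps, the true fluid-filled fraction at seeding should be about 80%, within a few percentage points of her figure. She can use it as planned.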